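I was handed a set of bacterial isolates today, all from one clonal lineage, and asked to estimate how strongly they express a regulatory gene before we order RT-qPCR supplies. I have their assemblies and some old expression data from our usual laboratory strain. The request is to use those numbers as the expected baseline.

I should ask why we favor that strain. If it transforms easily, it may lack a restriction-modification system, and therefore methylation that its relatives have. BM110 is like that in group B Streptococcus: it lacks SagCOH1II, which raises nanR in about nine tenths of CC17 isolates. Clonality would never warn me. I will compare intact systems, confirm activity with a methylation-blocked digest, and look for the motif upstream of my gene. If carriage differs, I will measure a carrier and a noncarrier before predicting anything, since my gene could rise, fall or stay put.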